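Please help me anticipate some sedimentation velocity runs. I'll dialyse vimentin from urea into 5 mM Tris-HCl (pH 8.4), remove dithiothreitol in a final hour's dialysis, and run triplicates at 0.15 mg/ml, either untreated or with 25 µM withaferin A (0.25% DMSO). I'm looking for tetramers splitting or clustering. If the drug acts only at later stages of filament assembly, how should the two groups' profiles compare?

I start with what will be in the cell. In 5 mM Tris at pH 8.4, vimentin stays mainly as tetramers, because forming unit-length filaments and elongating them requires higher ionic strength or lower pH. These runs therefore sample the state before the proposed drug action. At 0.15 mg/ml I have about 2.8 µM monomer, so the drug is in roughly ninefold excess. Even if it attaches to the single cysteine, adding about 470 Da per 54 kDa chain changes the mass by less than 1%.

I wonder whether removing dithiothreitol could let disulfides form and imitate clustering. Removal makes sense, since free thiols could consume withaferin A. To mislead me, oxidation would have to link a substantial fraction of separate tetramers, which seems unlikely in a fresh, dilute sample where they repel each other strongly. A disulfide within a tetramer would barely change its sedimentation.

Then I consider the DMSO, which the untreated samples apparently lack. At 0.25%, its effects on viscosity and density should shift sedimentation by roughly 1% or less, far below the change from splitting into dimers or pairing into octamers. DMSO and the drug can add background absorbance at short ultraviolet wavelengths, but neither forms a boundary moving like the protein. Matching DMSO in the controls and reference sectors handles this easily.

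If the drug acts only later in assembly, I expect essentially superimposable profiles, each with one dominant tetramer peak at roughly 5 S and similar width and area. Any small faster shoulder should appear in both groups, with no drug-dependent slower peak, extra fast material or loss of signal. That result would argue against splitting or clustering under these conditions, though it would not demonstrate binding or a later effect. For the latter, I would add salt to start assembly and compare the filaments formed.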